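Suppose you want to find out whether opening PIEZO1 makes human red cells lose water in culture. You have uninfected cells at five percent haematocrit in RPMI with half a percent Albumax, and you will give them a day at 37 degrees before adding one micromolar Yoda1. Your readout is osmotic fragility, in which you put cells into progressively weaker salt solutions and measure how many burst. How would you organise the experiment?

Calcium rises and the cells change shape within minutes, so half an hour sounds generous. Yet in this medium, detectable dehydration takes about six hours. For the first three or so, expect the curves to lie on top of vehicle.

So sample at six and twenty-four hours, each time with a matched DMSO control, and look for a shift toward lower tonicity. If you test some cell function earlier, measure hydration then too. Tonight's curve cannot describe this morning's cells.

Next, run a positive control. Put fresh, washed cells at 2.5 percent haematocrit in 149 millimolar sodium chloride, 4 millimolar potassium chloride, 2 millimolar calcium chloride and 2 millimolar HEPES, pH 7.4. Give them one micromolar Yoda1 or DMSO for thirty minutes at 37 degrees. That is long enough in saline, and a shift verifies your stock and assay, though not how much drug is available in medium.

Then confirm any late shift. Weigh pellets, dry them overnight at 80 degrees, reweigh them, and measure ions by flame spectroscopy. Water should fall as the curves move, with more potassium lost than sodium gained.

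If you want a shorter day, try raising RPMI's calcium from 0.42 to 2 millimolar. Split your usual cells, at their working haematocrit, among ordinary medium, supplemented medium and the saline, and compare Yoda1 with vehicle after thirty minutes.

Is extra calcium sure to work? No. Low calcium might limit the Gardos channel, which lets potassium out, but that is a guess. Albumax or the higher haematocrit could reduce available drug, or preculture could blunt the response.

Let your split decide. If nothing shifts, even the positive control, check the drug and assay. If ordinary medium shifts, sample early. If medium needs added calcium, supplement it or sample late. If only saline or the positive control shifts, stay with six and twenty-four hours.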